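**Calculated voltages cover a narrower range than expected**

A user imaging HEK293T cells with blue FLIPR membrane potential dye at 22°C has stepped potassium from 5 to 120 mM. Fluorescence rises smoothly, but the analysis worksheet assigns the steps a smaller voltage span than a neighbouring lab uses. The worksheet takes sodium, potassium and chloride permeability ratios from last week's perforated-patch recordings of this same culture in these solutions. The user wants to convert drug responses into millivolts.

**Assessment.** A narrow span is a concern when the Goldman-Hodgkin-Katz (GHK) equation is supplied with permeabilities from other cells. Exaggerated Na⁺ and Cl⁻ contributions then make the dye seem too sensitive, with an apparent charge magnitude that can reach 1 or more instead of about 0.7, and drug effects come out too small.

Here, the ratios were measured electrically in the same culture and solutions, so that source of error is absent. HEK cells differ between laboratories, and the worksheet's span is appropriate for these ones.

**Action.** Continue with the existing GHK calibration.

1. Subtract background and divide each plateau by its baseline to obtain F/F0.
2. Fit ln(F/F0) against the worksheet voltages to get a slope, b, per millivolt. The apparent charge magnitude for your records is 25.4 mV × b.
3. Convert each drug response with ΔV = ln(F/F0)/b, and report it as a change in potential.

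No rescaling is needed. Substituting Nernst voltages would assume that K⁺ alone sets the potential and would inflate responses in cells that depolarise less than that predicts.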